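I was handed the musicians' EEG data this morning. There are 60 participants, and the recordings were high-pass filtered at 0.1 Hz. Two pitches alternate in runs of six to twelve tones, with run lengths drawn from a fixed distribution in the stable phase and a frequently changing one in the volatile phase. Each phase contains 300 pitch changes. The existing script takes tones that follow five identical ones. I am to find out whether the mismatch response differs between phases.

The usual five-predecessor rule has a weakness, which is that it discards every deviant ending a short run. In a brief random sequence, that can leave around 50 trials per cell, marginal for a small phase difference in gently filtered data. There I would require only two predecessors.

But our shortest run is six tones. Every pitch change already qualifies, so I have 300 deviants per phase, and relaxing the rule would add none. Each run also supplies a standard at position six. The interaction's standard error per person is σ√(4/300), or about 0.12 times the single-trial noise σ, compared with 0.28 times for cells of 50.

I will therefore keep the script and the filter. After artefact rejection I will confirm the counts, form deviant-minus-standard waves for each phase, and compare them within participants at central electrodes in a window near 200 ms, fixed beforehand. I will report the difference with its confidence interval and check whether it holds with preceding run lengths matched.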